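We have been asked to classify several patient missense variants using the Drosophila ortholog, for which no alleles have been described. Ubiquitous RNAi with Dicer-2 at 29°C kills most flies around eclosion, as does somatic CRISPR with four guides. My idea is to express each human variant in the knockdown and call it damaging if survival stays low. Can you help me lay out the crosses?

Your variant calls depend on gene loss causing those deaths. Lethality is so generic that both tools could produce it artifactually, making harmless variants seem unable to rescue.

Start by crossing your guides to nos-GAL4 with UAS-Cas9 and sequencing two independent frameshifting deletions. Count trans-heterozygotes at 29°C against Mendelian expectations. If they die, establish rescue with the reference human protein, then test variants in those nulls. If they live, repeat each treatment in null and wild-type flies. Protected nulls suggest compensation, whereas persisting deaths reveal an artifact that cannot classify variants.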